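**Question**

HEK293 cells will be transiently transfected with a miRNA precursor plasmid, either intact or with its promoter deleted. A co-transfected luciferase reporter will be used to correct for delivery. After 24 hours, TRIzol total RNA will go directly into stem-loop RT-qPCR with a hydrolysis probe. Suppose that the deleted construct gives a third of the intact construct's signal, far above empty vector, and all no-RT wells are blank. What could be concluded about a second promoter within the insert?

**Model answer**

Unequal transfection is the obvious objection, but the luciferase correction deals with it.

The weakness is that the argument relies on a control made by leaving out one step. Such a control exposes only those false signals that bypass the step. Anything that needs it, as the real analyte does, vanishes from the control and so looks authentic.

The omitted step here is reverse transcription, and the possible impostor is plasmid, which survives TRIzol extraction. Deleting the promoter leaves the precursor's DNA sequence untouched. A completely silent construct could therefore give a substantial reading, and we would infer a promoter that does not exist. The result cannot establish one.

Stem-loop assays can detect precursor-encoding DNA even with a hydrolysis probe. Most of that signal depends on reverse transcription, probably because the enzyme copies DNA as well as RNA, so the blank wells do not exclude it.

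To decide, split each preparation. Digest one aliquot with RNase-free DNase I, using 4 units per 5 µg for an hour at 37°C, and mock-treat the other. Inactivate at 75°C for 10 minutes with 5 mM EDTA, remeasure, and reverse transcribe 10 ng of each. Run pure plasmid with and without DNase to confirm susceptibility and digestion. With ΔCt as target Ct minus reference Ct, inflation is about 2^(ΔCt treated − ΔCt mock). Only signal that remains above empty vector after successful digestion supports transcription from the deleted construct.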